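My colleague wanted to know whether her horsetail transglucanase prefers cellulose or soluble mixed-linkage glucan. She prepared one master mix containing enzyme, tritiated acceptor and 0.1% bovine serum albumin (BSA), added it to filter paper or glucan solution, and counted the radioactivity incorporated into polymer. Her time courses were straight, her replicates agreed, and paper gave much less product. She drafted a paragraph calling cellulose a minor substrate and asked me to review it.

The conclusion is premature, because so little BSA can leave activity on paper selectively suppressed. The likely reason is that enzyme adsorbs to fibres and reaches few chains. Such an enzyme can still give linear, reproducible rates.

I recommended repeating both assays at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always using 20 µl of mix per 20 mg of paper. If only one condition is affordable, she should start at 3%. Improvement on paper alone indicates a surface effect, while improvement on both donors suggests stabilisation.

Since adsorption is not proven, she should also measure retention at each concentration. This means incubating enzyme on paper overnight in a humid box without acceptor, eluting for about six hours, and assaying on soluble glucan. Recovery is eluted activity divided by that of enzyme processed identically without paper. If it climbs with BSA, adsorption is supported.

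Her revised paragraph should compare donors at the lowest concentration that nearly maximises activity on paper, state that concentration, and avoid claiming intrinsic specificity.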